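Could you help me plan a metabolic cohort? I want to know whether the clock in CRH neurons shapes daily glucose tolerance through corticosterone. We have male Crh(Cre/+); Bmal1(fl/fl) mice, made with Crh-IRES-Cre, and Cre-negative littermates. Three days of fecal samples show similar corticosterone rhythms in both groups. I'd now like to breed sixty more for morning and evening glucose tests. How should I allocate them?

One copy of Crh-IRES-Cre leaves BMAL1 in paraventricular CRH neurons of floxed mice, so corticosterone keeps cycling normally. Your glucose tests would probably compare two groups with working clocks. Fix the genotype first.

1. Intercross Crh(Cre/+); Bmal1(fl/fl) mice. Genotype both wild-type and knock-in Crh alleles to find the quarter that are Crh(Cre/Cre). These are your knockouts, and their littermates are controls.
2. Raise Crh(Cre/Cre); Bmal1(+/+) mice to reveal any hormonal or metabolic effects of the insertion itself. Abandon homozygosity if they are abnormal.
3. Co-stain CRH and BMAL1 in one-copy and two-copy floxed mice, 24 hours after intraventricular colchicine. Evidence is thin and results vary between labs, so confirm selective loss before expanding.
4. Repeat the fecal series in constant darkness. Expect roughly half the amplitude, with scattered peaks.

Then split each genotype evenly between test times, allowing about eight pups per male knockout. Any glucose effect could also involve CRH cells outside the paraventricular nucleus.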